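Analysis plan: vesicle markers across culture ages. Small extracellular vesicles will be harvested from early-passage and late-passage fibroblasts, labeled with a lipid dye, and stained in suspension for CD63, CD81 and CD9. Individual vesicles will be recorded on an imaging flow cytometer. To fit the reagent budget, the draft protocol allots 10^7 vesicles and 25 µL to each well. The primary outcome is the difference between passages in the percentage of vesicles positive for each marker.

Before passages are compared, each antibody will be tested in 25 and 100 µL, with 2.5 × 10^6 and 10^7 vesicles, at 2.5–20 µg/mL against matched isotypes. We will adopt the cheapest condition whose positive percentage does not rise with more volume, fewer vesicles or more antibody. Titration alone is insufficient, because small reactions can undercount CD63 roughly fourfold, even at doubled antibody concentration, without affecting CD81 or CD9. Imaging cannot recover labeling that never occurred. Whether our fibroblast vesicles behave this way is unknown, and this check will tell us.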